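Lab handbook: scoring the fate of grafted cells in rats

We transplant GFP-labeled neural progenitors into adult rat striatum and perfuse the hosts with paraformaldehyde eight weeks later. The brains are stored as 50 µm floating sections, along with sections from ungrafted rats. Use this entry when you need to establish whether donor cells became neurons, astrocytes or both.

1. Pair adjacent sections from grafted and ungrafted rats. Fixed astrocytes can stain weakly for GFP beside bright neurons, so routine staining alone may assign donor astrocytes to the host.
2. Before blocking, wash one section per pair and heat it in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C. This is the step that matters most, as it probably exposes epitopes hidden by fixation. Cool and rinse in 0.1 M phosphate buffer.
3. Block and stain both partners with anti-GFP and a neuronal or astrocytic marker, because native fluorescence may fade with heat.
4. Image them at identical, sensitive settings. Take thresholds from ungrafted tissue treated the same way, because heating can change background.
5. Compare the proportion of marker-positive cells carrying GFP in matched fields. The supporting evidence is slim and comes from mouse tissue, so grafts need their own check.
6. Adopt heating if the proportion rises with blank controls, sound morphology and intact markers. Otherwise leave it out. Score fates only afterward, since missed astrocytes inflate the neuronal share.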